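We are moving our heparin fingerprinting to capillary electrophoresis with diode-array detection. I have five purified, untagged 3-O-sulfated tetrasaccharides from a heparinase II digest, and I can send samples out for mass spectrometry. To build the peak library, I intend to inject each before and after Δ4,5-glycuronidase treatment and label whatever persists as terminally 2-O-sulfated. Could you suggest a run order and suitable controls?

Change the enzyme before planning the runs. Glycuronidase frequently leaves 3-O-sulfated tetrasaccharides intact even when their terminal 2-position is unsulfated. That happens in the tube, so electrophoresis inherits the problem, and a digestible control cannot rescue the inference.

1. Treat each compound with Δ4,5 2-O-sulfatase alone. Start with 20 milliunits in 5 mM sodium phosphate, pH 7.0, for 24 hours at room temperature. These conditions come from tagged digests, so verify them on a known 2-O-sulfated tetrasaccharide.

2. Inject untreated material, treated material and a mixture, all with a migration marker. Conversion to a new peak indicates terminal 2-O-sulfation, and mass spectrometry should confirm a 79.96 Da loss. No change suggests a free 2-OH. Partial conversion may reveal comigrating isomers.

3. Compare the untreated spectra with standards of both types in the same buffer. Expect a 2-O-sulfated terminus to peak about 2 nm below the usual maximum near 232 nm, and check that your detector distinguishes the standards.

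Enter firm labels only where conversion and spectrum agree. Glycuronidase cleavage can corroborate a free 2-OH, but persistence assigns nothing.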